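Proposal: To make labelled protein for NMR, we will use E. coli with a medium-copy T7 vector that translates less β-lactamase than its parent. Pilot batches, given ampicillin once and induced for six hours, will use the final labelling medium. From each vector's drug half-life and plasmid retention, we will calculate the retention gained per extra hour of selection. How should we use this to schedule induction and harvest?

Review: Transfer from rich to minimal medium is no concern, as the pilots use the final recipe.

Your ratio, however, assigns an entire benefit to one of several things that change together. A number obtained that way can be reproducible and still predict nothing when its denominator is altered alone.

These vectors differ in the cost of their marker as well as in drug lifetime. You would probably inflate the value of an hour's selection, and might induce too early, sacrificing biomass to stay within it.

In induced T7 cultures, the gain from reduced β-lactamase survives omission of ampicillin almost intact, with lower burden the likely but unconfirmed cause. Before scheduling anything, pilot both vectors with and without antibiotic, induced and uninduced, measuring retention every few hours and overnight. If the gains are alike in both media, drop the ratio. Set harvest from the observed retention curve, expecting loss to be delayed rather than prevented.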